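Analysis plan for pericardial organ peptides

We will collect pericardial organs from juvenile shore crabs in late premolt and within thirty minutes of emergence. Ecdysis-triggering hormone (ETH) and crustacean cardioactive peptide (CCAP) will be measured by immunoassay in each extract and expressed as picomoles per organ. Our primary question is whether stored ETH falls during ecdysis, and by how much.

Each value will reflect both what the organ held and how much of it survived dissection. Near ecdysis, the ETH-rich anterior and posterior bars are easily lost, which alone can mimic roughly 95% depletion. CCAP extends throughout the organ and therefore will not serve as a recovery control. We will score the bars before extraction, exclude incomplete organs without reference to assay values, and tabulate exclusions by stage. Depletion, 1 − (postmolt mean / premolt mean), will be calculated from intact organs only. Where completeness is unverifiable, we will report amounts alone and acknowledge possible tissue loss.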